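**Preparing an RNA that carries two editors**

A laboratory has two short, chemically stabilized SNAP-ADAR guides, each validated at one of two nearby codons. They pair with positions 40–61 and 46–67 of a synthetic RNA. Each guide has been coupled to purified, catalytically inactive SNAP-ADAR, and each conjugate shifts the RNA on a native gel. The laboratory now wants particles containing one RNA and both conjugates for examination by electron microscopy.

Whether shared sequence matters depends on what must remain at the end. When the goal is two edits in living cells, rejecting overlapping guides can be a mistake. Short guides appear to visit the transcript briefly, and their edits persist after they leave. Here the enzyme is inactive and the product is the bound complex itself. Both guides must be present at the same moment, and the 16 shared nucleotides cannot pair with both. Follow the standard practice of assigning separate binding sites.

1. Map the footprints and move one guide until they no longer intersect. Leave a spacer for the attached proteins, and try several spacings if their reach is unknown.
2. Check that the guides do not pair with each other or with a second site on the RNA.
3. Couple each guide to the protein separately. Remove uncoupled guide, which would otherwise occupy the RNA without contributing a protein.
4. Heat and cool the RNA to refold it before adding any protein. Use RNase-free buffer in which the protein stays soluble.
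5. Titrate each conjugate against a fixed amount of labeled RNA. On a native gel, calculate the bound fraction as shifted signal divided by total lane signal, and choose a concentration near saturation.
6. Incubate the RNA with both conjugates until longer incubation no longer changes the band pattern.
7. Run free RNA, both single complexes, and the complete mixture side by side. Look for an additional band that requires both conjugates.
8. Confirm its composition by mass measurement or with a different dye on each guide, since aggregates can also migrate slowly.
9. Isolate the complex by size-exclusion chromatography and prepare grids promptly, because dilution can promote dissociation.

If both single complexes form well but the double complex remains scarce, the proteins may be colliding. Widen the spacer and repeat the assembly.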